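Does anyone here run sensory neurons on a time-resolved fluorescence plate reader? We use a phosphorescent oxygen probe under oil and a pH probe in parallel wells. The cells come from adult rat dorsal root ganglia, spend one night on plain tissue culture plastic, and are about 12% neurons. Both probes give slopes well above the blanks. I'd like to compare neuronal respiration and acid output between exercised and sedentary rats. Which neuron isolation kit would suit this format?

You may not need a kit. Although 88% of your cells are non-neuronal, they can contribute very little after one night, even to acid output. The likely reason is the enormous size of the neurons, which doesn't depend on your detector. Isolation also risks losing the biggest ones.

The evidence is narrow, but your plain plastic makes checking easy. Soon after seeding, wash spare wells for each probe repeatedly with medium, carrying off the weakly attached neurons. Try a few timings first. Read those wells the following day with your intact wells, at rest and with the same stimulants, ideally for both groups of rats. Then use NeuN and DAPI to make sure you removed neurons without emptying the wells.

Convert the signals to blank-corrected rates. For each probe, divide the washed-well rate by its non-neuronal cell count, multiply by the non-neuronal count in intact wells, and divide by the intact-well rate. That gives the non-neuronal fraction.

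If it is too small to explain an exercise effect, stay with mixed cultures, checking that both groups have similar neuronal percentages.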